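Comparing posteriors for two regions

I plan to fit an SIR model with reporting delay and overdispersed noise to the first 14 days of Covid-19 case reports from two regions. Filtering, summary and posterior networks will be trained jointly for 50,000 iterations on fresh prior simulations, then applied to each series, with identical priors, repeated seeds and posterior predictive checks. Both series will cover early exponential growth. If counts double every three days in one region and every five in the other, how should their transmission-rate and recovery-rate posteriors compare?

The faster region's transmission-rate posterior should sit higher, by roughly 0.09 per day, while the two recovery-rate posteriors should overlap heavily and stay close to their shared prior.

During early exponential growth, counts mainly reveal transmission minus recovery. That difference equals ln 2 divided by the doubling time, giving about 0.23 per day for three-day doubling and 0.14 for five-day doubling. Many pairs of rates produce each slope, so the joint posteriors will form two parallel, positively correlated ridges. If the prior centres recovery near 0.125 per day, for example, transmission will centre near 0.36 and 0.26. A broad recovery prior will widen both transmission posteriors and let recovery absorb some of the gap, shifting it slightly lower in the faster region. Reporting delay mostly shifts the curves in time, and overdispersion widens the intervals.

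The network only approximates the posterior, but its error would have to approach the gap between the regions to change this comparison. That is unlikely here. Exponential slope is an easy feature to learn, the model has few parameters, and fresh simulations prevent memorisation of a training set. The curves are also very different, growing about 20-fold and 6-fold across the window. Repeated seeds and predictive checks would expose a training failure of that size.

Report net growth as the well-measured contrast, with its attribution to transmission resting on the shared recovery prior.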